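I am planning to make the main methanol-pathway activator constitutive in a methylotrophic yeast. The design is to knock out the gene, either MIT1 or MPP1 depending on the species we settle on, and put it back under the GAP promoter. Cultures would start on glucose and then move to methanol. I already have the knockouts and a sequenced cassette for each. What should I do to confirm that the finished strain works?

Most people pick one single-copy transformant and confirm expression and growth on glucose, but this misses the shortage that develops on methanol. There the native gene would be strongly induced, while GAP-driven supply can sag. Expect weakened target expression, with slow growth in Komagataella phaffii and none in Candida boidinii.

Make dosage your variable instead.

1. Verify clones carrying one, two and three cassettes, and complement the knockout under its own promoter as a reference.
2. Quantify activator, alcohol oxidase, DAS and FLD1 RNA hourly from just before the shift to hour four. Use ACT1 for normalization and the glucose-grown reference for calibration, then see which clones approach the induced reference.
3. Compare transcripts after two to three hours at 0, 0.01, 0.1 and 1% methanol. Added cassettes can repair growth while this response stays abnormal.
4. Monitor density and formaldehyde for several days, and keep the lowest dosage that behaves like the reference in both.

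If none does, or you need the concentration response, use the native promoter. Evidence is sparse, so let your own series determine the number.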